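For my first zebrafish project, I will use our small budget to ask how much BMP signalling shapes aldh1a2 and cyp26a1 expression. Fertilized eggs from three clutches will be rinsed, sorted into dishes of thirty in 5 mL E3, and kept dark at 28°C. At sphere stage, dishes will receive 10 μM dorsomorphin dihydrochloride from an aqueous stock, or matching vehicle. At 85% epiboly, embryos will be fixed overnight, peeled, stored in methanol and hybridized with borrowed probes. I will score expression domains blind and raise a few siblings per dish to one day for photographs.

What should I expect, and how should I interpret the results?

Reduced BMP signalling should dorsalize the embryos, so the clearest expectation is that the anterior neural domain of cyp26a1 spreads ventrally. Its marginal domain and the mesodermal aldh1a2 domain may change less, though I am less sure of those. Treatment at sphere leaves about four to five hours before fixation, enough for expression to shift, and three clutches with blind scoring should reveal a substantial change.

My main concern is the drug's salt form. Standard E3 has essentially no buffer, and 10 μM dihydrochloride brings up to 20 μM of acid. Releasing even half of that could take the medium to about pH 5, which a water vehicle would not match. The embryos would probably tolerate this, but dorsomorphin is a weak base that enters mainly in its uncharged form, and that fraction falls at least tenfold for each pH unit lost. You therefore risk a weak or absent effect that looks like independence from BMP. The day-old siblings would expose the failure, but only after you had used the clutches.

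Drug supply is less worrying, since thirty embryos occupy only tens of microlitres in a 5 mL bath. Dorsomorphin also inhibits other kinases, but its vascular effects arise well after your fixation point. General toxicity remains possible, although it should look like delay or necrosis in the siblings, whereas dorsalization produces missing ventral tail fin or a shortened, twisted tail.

Plenty of drug in the bath still leaves the question of what state the embryos are in when they meet it. Yours are peeled only after fixing, so they are treated inside their chorions. Whether that matters for a given compound has to be found by trying it. With dorsomorphin dihydrochloride at this dose, the effect tends to be much weaker with chorions on, possibly because less drug gets through, though the evidence is slim. Your plan could therefore give nearly normal staining even if BMP matters greatly.

Dechorionate drug and vehicle embryos at about three hours in 0.5 mg/mL pronase, wash them well, and treat at sphere in buffered E3 over thin agarose. Keep a few intact siblings in each solution to see whether the chorion makes a difference in your hands.

Expect moderate dorsalization in the dechorionated embryos, and score the ventral side for both genes. Where siblings are dorsalized, shifted domains support a role for BMP, possibly through cell fate. Where they look normal, unchanged staining is inconclusive.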